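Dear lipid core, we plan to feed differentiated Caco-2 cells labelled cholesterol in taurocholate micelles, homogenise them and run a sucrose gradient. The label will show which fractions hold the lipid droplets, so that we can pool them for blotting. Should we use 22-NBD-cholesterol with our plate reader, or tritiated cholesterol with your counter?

Reply: A dye on so small a molecule can change its dealings with proteins, much as bulky fluorescent insertions probably hamper folding or closure in hinged sensor proteins. NBD-cholesterol can indeed hide uptake through SR-BI, probably by entering passively. Labs differ on this, so anyone measuring that receptor should check the probe against a second tracer.

To mislead you, however, the route of entry would have to affect your answer. You only want to locate droplets, which float to the same place however their label entered the cell. The NBD probe is esterified and stored in droplets, so go ahead with it. Read the fractions at 470/530 nm and pool the buoyant fluorescent peak.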